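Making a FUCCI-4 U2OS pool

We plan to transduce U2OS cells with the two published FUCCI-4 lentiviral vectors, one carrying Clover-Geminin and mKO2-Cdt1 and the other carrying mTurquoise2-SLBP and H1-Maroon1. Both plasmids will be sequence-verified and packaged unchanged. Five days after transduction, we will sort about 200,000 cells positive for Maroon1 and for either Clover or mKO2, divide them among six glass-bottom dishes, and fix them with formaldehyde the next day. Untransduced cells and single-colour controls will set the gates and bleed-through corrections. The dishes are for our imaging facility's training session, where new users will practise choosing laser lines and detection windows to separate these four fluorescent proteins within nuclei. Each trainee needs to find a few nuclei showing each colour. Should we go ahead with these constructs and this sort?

Putting two fluorescent proteins in one lentivirus can cause trouble, because reverse transcriptase can jump between similar sequences and delete or swap what lies between them. The closely related pair here is Clover and mTurquoise2, both derived from jellyfish GFP, and they sit on separate vectors. Each is paired with a coral or anemone protein that has little close nucleotide similarity to it. Exchange between the two vectors would require their genomes to share a virion, which separate packaging prevents. Even with joint packaging, I would expect plenty of intact copies for your purpose.

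Your sort doesn't select for mTurquoise2 directly, but Maroon1 reports the vector carrying it, and Clover or mKO2 reports the other. Most sorted cells should therefore be able to make all four proteins. Three of them are degraded at particular stages of the cell cycle, so any one nucleus will usually show only a subset. You should see mKO2 mainly in G1, mTurquoise2 through G1 and S, Clover from S into mitosis, and Maroon1 throughout. Accepting either Clover or mKO2 keeps nearly the whole cycle represented, so the pool should still contain a good mixture of stages the next day.

The fusions are nuclear in interphase, and although some signal spreads through the cell during mitosis, that affects only a small minority. Ordinary formaldehyde fixation should hold the proteins in place and preserve usable fluorescence, perhaps with some dimming. Your untransduced and single-colour controls cover the risk of mistaking autofluorescence or bleed-through for a real signal.

The numbers are also comfortable. You will plate about 33,000 cells per dish, so even if half fail to survive or attach, each dish will hold thousands of nuclei when a trainee needs only a few of each colour. Gradual silencing or drift could matter for a long-term line, but has little time to act between sorting and fixation. Uneven expression is no obstacle to practising with laser lines and detection windows.

Yes, go ahead with these constructs and this sort as planned. I am confident they will give you suitable training dishes.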